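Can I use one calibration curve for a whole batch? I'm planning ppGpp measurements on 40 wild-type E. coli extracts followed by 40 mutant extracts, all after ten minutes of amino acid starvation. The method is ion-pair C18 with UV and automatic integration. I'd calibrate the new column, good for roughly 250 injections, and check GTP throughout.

Best answer: Your two groups will meet the column at different ages. If samples leave something behind that alters later measurements, an opening calibration goes stale and run order masquerades as biology.

Your mutants start just where ppGpp can begin splitting, at 30–50 injections. The cause is probably phosphate binding to accumulated divalent metals. Software that picks only the sharp component will report a mutant deficit, and acceptable GTP won't exclude this.

Interleave the strains, and keep the curve only while a ppGpp standard, repeated every ten injections, holds its area and shape. Build in a wash with 50 mM EDTA, pH 8.0, on a compatible column. About 20–30 mL every 20–25 injections is a starting point. Use 5% acetonitrile before and after, and re-equilibrate until retention settles. If spiked extracts still give ppGpp on an unworkable baseline, calibrate and measure it separately by anion exchange.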